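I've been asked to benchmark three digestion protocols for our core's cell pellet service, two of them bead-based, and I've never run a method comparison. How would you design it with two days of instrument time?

I'd split one homogeneous batch of cells into identical pellets and prepare six per protocol, as three on each of two days. Replicate the whole preparation, because repeat injections only measure the instrument. Use a typical customer input, perhaps a million cells with 50 µg taken for digestion, and add three preparations per protocol at your lowest realistic input, say 5 µg. Keep the lot of each enzyme constant, include a process blank for each protocol, and practise unfamiliar protocols first.

That gives 27 samples and three blanks. At about an hour per injection, adding six injections of a pooled digest and a standard QC at each end takes 38 hours, leaving room for washes and reruns. Measure peptide yield, then inject equal amounts, around 200 to 500 ng on nanoflow, using your routine method, preferably DIA. Run in randomised blocks containing one sample from each protocol, so drift cannot favour any of them.

Decide what counts as a win before looking. I'd prioritise the number of proteins quantified with a CV below 20%, then peptide identifications, sequence coverage, peptide yield, failed preparations, hands-on time and cost. Reasonable targets are a median protein CV under 15% and missed cleavages under about 20%. Treat missed cleavages as a secondary check, because they describe only recovered peptides and ignore protein left on the beads. A bead digest can have the fewest missed cleavages and still identify the fewest proteins.

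Search with identical settings, with matching between runs off for identification counts, and compare CVs on the proteins common to all three. Check for selective loss of membrane and nuclear proteins too. Expect samples to cluster by protocol, which does not tell you which is better.

If customers mainly send plentiful material, replace the low-input arm with human and yeast mixtures at two known ratios to test fold-change accuracy. If several people will run the service, have a second person do the second day, although that combines operator and day effects.

Record yields before equalising the loads, since equal injection hides poor recovery. Where protocols finish within about 5% of each other, choose the easiest to run reliably, and keep spare pellets as your future process control.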